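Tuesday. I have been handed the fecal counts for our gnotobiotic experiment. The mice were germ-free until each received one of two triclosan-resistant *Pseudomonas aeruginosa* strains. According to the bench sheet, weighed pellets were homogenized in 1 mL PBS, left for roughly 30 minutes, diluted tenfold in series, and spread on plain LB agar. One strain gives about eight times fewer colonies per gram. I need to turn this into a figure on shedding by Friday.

Could the buffer explain that gap? I know PBS can leave this species viable yet poor at forming colonies on LB-triclosan, with some strains hit harder than others. That would send me to Vogel–Bonner minimal agar, or to LB for all handling. But the loss needs both PBS and triclosan, and these plates were plain LB. Half an hour in PBS alone should not measurably lower counts.

I will calculate as usual: CFU/g = colonies × dilution factor × 1 mL ÷ (plated mL × pellet grams). Then I will compare log counts across mice and read the gap as a difference in shedding.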